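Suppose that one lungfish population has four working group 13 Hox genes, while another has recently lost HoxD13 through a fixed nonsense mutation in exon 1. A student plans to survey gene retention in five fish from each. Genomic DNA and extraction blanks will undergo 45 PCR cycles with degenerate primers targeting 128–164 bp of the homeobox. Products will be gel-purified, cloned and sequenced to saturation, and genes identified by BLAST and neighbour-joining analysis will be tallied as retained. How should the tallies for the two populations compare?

The tally depends on whether a gene's homeobox can be amplified and recognised, which is different from whether the gene works. In Hox genes the homeobox lies in exon 2, so a nonsense mutation in exon 1 is outside the 128–164 bp being sequenced.

Could the disabled gene nevertheless be missed or recognised as broken? That would require its primer sites to have decayed or been deleted, or its homeobox to have acquired stops or frameshifts. After a recent loss, so short a stretch should be almost unchanged. The template is genomic DNA, so any degradation of the mutant transcript is irrelevant. The fragment will amplify, match HoxD13 in BLAST and group with it in the tree. Five fish, clean blanks and exhaustive cloning will only reproduce that result. Detecting the loss requires sequencing the full coding region, including exon 1.

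Provided the primers recover all four paralogues, the tallies should be identical at four and four, with the second population's HoxD13 pseudogene wrongly scored as retained.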